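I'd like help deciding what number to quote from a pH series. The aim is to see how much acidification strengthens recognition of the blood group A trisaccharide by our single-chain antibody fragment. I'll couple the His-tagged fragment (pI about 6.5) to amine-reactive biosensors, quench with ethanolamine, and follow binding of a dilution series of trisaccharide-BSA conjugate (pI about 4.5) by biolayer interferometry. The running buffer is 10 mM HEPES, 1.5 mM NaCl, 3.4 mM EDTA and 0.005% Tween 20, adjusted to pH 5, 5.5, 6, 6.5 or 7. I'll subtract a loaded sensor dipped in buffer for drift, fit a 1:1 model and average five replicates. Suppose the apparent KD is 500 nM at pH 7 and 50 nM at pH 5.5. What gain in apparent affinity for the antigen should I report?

Biolayer interferometry reports material accumulating on the sensor, whatever holds it there. Your analyte is mostly albumin, so the signal includes both binding through the trisaccharide and any adhesion of the carrier. Subtracting a loaded sensor in buffer removes drift, but leaves that adhesion in the data.

Whether it matters depends on charge and screening. At pH 7, the fragment is slightly negative and the conjugate is clearly negative, so they tend to repel. At pH 5.5, protonation of histidines, including those in the tag, helps make the fragment positive, while the conjugate remains negative. Your comparison thus switches the pair from repulsion to attraction. Physiological salt would damp this considerably, but you have only 1.5 mM NaCl. Even counting the EDTA and buffer, the ionic strength is roughly 15 to 25 mM. These resemble ion-exchange loading conditions, and a little Tween will not suppress the attraction.

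A tenfold change in KD needs only about 6 kJ/mol, which these electrostatics could readily supply, either through direct sticking or by favouring the approach of the conjugate. The trisaccharide itself is uncharged. Five replicates would reproduce the effect, and an acceptable 1:1 fit would not identify its source.

You therefore should not report any gain in affinity for the antigen from these data. The tenfold figure describes the whole conjugate in this low-salt buffer, and the gain in sugar recognition could be anything from none to all of it.

Repeat the series in about 150 mM NaCl, using a buffer that covers the range, such as MES with HEPES. At each pH, include BSA carrying the same linker and an irrelevant sugar, and check that free A trisaccharide competes away the binding. Quote the ratio of apparent KDs for the antigen-specific binding that remains, ideally confirmed with the free trisaccharide, which avoids both carrier charge and multivalency.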